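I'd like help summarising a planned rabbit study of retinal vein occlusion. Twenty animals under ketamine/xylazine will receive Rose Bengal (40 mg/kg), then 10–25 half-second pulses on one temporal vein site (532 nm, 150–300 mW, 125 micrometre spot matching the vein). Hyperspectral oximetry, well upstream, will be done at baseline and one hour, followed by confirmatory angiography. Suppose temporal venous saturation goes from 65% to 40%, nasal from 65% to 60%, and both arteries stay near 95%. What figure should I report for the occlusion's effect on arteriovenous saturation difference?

Let's do the arithmetic, then see whether a rabbit eye lets us trust it. On the temporal side, the arteriovenous difference goes from 30 to 55 percentage points, a rise of 25. Nasally it goes from 30 to 35. That rise of 5 is our best estimate of what an hour of anaesthesia, dye and handling does without an occlusion.

Retinal oximetry was developed largely for human vessels over a pigmented background, with haemoglobin as the main absorber in the blood. Rabbit vessels lie over bright myelinated fibres, which can shift the calibration. But we compare each site with itself, and both wings have similar backgrounds. Local swelling or haemorrhage could break that symmetry, though measuring well upstream avoids the laser damage. A background change large enough to mimic 20 points should also disturb the neighbouring artery, which stays steady.

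We have also added Rose Bengal, which absorbs among haemoglobin's green bands. Hepatic clearance should have removed much of it by one hour, and the remainder circulates through both wings. Some could be trapped behind the clot, but the stable arteries and small nasal change make dye an unlikely explanation for most of the effect.

Finally, rabbit arteries and veins run close together, so we could close both. A spot matched to the vein limits that risk, and the angiogram will let us check arterial filling, which saturation alone cannot establish.

We should therefore report that occlusion widened the arteriovenous saturation difference by 20 percentage points at one hour, relative to the nasal control, showing the underlying rises of 25 and 5 alongside. We calculate that contrast per animal with confirmed occlusion to obtain its confidence interval. It means more oxygen was lost per unit of blood, but it does not establish greater oxygen consumption, since flow has fallen.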